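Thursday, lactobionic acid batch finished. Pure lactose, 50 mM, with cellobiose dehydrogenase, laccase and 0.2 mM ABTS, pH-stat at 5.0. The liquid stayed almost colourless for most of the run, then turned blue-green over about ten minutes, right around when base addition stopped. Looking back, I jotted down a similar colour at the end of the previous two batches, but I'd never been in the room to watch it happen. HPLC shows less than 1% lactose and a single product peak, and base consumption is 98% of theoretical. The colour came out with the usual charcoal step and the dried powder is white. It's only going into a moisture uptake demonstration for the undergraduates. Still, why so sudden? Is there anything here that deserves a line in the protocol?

The colour change is the endpoint showing itself, and nothing went wrong. Laccase continually oxidises ABTS to its blue-green radical cation, and cellobiose dehydrogenase reduces it back using electrons from lactose. While there is enough lactose, the dehydrogenase removes the radical as fast as it forms, so the liquid stays almost colourless. Once the lactose is nearly gone, it can't keep up and the radical accumulates. Acid production ends for the same reason, which is why base addition stopped at about the same time.

It looks sudden because the mediator pool is tiny. At two electrons per lactose, 0.2 mM ABTS is equivalent to just 0.1 mM lactose, or 0.2% of my starting charge. The radical is also so strongly coloured that a small fraction of that pool is easily visible. The HPLC, the 98% base consumption and the colour in the previous two batches all fit, and the white powder is fine for the demonstration without further work.

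It does deserve a line, as a free endpoint indicator. I'll add: "The mixture stays almost colourless during the reaction and turns blue-green over about ten minutes as lactose runs out. This is expected. Begin workup when the colour persists and base uptake has levelled off near theoretical. The charcoal step removes the colour."

I'll also note that lasting colour well short of theoretical base uptake would mean the dehydrogenase is falling behind, in which case I should check the pH and then add more of that enzyme. Next batch, I'll record the time of the change, or take it from the base trace if I'm out of the room, as an easy comparison between runs.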